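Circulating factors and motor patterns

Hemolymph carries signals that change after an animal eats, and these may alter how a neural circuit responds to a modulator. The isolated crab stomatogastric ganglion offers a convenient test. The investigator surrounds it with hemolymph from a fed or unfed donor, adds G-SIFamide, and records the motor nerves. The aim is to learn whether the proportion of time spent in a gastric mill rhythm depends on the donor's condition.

Although a preparation usually makes its own best control, this experiment requires separate, randomized groups. One exposure to the peptide in hemolymph, or at 10 μM in saline, removes most subsequent gastric mill activation for hours. The pyloric response remains and conceals the loss. Each ganglion therefore receives one hemolymph type, alone for 15 minutes and then with 1 μM peptide for another 15. The rhythmic fraction is compared between ganglia. Inferior cardiac bursts lasting at least a second identify the rhythm, since lateral and dorsal gastric neurons need not alternate.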